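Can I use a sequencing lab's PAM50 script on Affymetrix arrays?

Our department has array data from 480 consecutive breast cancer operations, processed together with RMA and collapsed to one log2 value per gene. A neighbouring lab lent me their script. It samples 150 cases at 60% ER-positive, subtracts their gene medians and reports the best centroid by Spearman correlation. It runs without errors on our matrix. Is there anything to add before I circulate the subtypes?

Yes, add a second pass. On arrays, as with sequencing, many tumours resemble two centroids almost equally, and the luck of the sampling decides between them. Perhaps one label in ten could change on a rerun, and enlarging the sample will not cure that.

Group all 480 arrays by the label the script gave them. Work out a mean profile for each group from the RMA values, then take the simple average of those profiles, so that a small HER2-enriched group counts as much as a large Luminal A group. Skip Normal-like here if it has very few members. Subtract that averaged profile from the RMA values and redo the correlations. This works because every array contributes, and a handful of swapped labels hardly alters the group means.

Expect most of the switching to disappear, though a few percent may remain. The array evidence is limited, so launch both passes from ten different samples and check agreement between each pair. Mark persistent switchers and near ties when you circulate the table. Don't borrow your neighbours' reference values, which are specific to their processing.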